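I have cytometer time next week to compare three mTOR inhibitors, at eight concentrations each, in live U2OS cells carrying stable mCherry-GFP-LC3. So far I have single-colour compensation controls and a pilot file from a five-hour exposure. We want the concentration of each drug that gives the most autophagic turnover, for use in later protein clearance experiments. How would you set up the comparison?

Most people would start by plotting GFP/mCherry against concentration. That assumes mCherry holds steady, but lysosomes degrade it, and its early decline can nearly match that of GFP. The ratio then cancels real turnover and may favour a dose that merely increases delivery.

Draw two curves per drug instead. Give every dose to a second U2OS line expressing mCherry-GFP without LC3, which reveals fluorescence changes unrelated to autophagy. Divide each well's median by its own line's same-plate vehicle median, channel by channel. Divide that fold change in the LC3 line by the matching control-line value to obtain R. Plot 1 − R(GFP) for autolysosome formation and 1 − R(mCherry) for degradation.

For clearance work, choose a dose where both exceed vehicle variation across at least three independent experiments. Peak formation may come with no extra degradation. Confirm your choice on LC3 blots with and without bafilomycin A1.

Not every lab sees early mCherry loss, so run a starvation time course first. If red also proves stable under your drugs, per-cell ratios remain useful.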